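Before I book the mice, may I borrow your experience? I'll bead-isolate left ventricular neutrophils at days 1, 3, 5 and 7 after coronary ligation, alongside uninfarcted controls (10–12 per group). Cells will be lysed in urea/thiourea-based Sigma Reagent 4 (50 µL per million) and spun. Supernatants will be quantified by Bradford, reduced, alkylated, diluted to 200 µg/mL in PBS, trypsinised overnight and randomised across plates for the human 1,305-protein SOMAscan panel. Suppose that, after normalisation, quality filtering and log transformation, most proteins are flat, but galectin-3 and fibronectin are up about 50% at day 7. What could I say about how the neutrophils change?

SOMAscan was developed for intact human proteins in fluids such as plasma, and its aptamers recognise folded surfaces. Mouse sequence differences will weaken some binding, although many conserved proteins remain measurable, so species alone would be manageable.

Your preparation is the larger problem, because it is a mass spectrometry workflow. Urea and thiourea unfold the proteins, reduction and alkylation prevent disulfides from reforming, and trypsin cuts the chains into peptides. Dilution in PBS cannot rescue this, and most binding surfaces will be gone. You will still get fluorescence from background, nonspecific binding and perhaps resistant fragments, and normalisation can make that look like a respectable, mostly flat dataset. Galectin-3 and fibronectin are plausible during infarct repair, but a 50% shift could equally reflect differences in digestion or lysate composition.

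You could therefore say nothing reliable about how the neutrophils change, including that the flat proteins are stable. Before booking the mice, either keep the digestion and use LC-MS/MS, or switch to a mild, SOMAscan-compatible lysis buffer with protease inhibitors, omitting reduction, alkylation and trypsin. Pilot that on spare neutrophils, checking dilution linearity and recovery of spiked mouse galectin-3 and fibronectin, and confirm eventual hits with mouse-validated immunoassays.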